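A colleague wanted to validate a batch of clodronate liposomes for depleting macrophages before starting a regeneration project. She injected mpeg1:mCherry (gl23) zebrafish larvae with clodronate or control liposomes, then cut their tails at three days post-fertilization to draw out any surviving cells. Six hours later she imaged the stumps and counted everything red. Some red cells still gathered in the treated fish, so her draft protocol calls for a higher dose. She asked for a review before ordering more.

Counts like these arise whenever a cell makes enough mCherry to cross the threshold, and in gl23 that includes some neutrophils. Their recruitment to a cut tail peaks at around six hours. When this line is paired with mpx:GFP (i114), expect roughly one labeled cell in seven at an untreated wound to carry both colors. Since clodronate liposomes largely spare neutrophils, such cells could account for much of what she is calling macrophage survival. Sharper images or a nuclear label would not reveal the mistake.

Before raising the dose, she should repeat the check as follows.

1. Cross gl23 to mpx:GFP and inject larvae that carry both reporters. This is the change that matters most.
2. Image both channels through the whole tail, using siblings with one transgene to set thresholds and check bleed-through.
3. Score a fixed region between the end of the caudal vascular loop and the cut.
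4. Sort cells in single slices into red-only (R), green-only (G) and double-positive (D). Both colors must fill one outline for D. Separate cells lying over each other, and keep red cells containing only green inclusions in R.
5. Report R as macrophages and G + D as neutrophils for each larva, and judge depletion from R.
6. Record D/(R + G + D) for both groups. The ratio D/R gives the relative overcount from using red alone.

The expected overlap comes from one laboratory and changes with lines and injury, so she should not subtract a fixed percentage from her old counts. A short timelapse will let her check that her double-positives are rounder, faster and straighter in their paths than red-only cells. Because the project depends on depletion, she should also confirm it with a csf1r reporter, leaving out pigment cells.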